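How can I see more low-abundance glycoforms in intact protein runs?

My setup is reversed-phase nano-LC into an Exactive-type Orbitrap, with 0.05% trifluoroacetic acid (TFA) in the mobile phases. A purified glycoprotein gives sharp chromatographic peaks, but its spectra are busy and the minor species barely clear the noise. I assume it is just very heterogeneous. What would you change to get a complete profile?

Some of that heterogeneity is probably TFA riding on your ions and dividing their signal. Your best single change is All Ion Fragmentation (AIF) at the lowest energy, 10 eV on an Exactive Plus.

People normally reach for in-source CID (collision-induced dissociation), since the adducts are noncovalent. However, its full 100 V can leave them untouched where minimal AIF lowers them by about an order of magnitude. The settings aren't comparable, as AIF acts in the gas-filled collision cell.

Here is how to work through it.

1. Select three reference glycoforms spanning high, medium and low abundance. For each, total the three tallest isotope peaks over its three best charge states.
2. Total the satellites the same way. At charge z, they lie n × 113.993/z higher, for n = 1, 2 and 3. Record the bare-ion intensity and the satellite-to-bare ratio from three runs per condition.
3. Turn on minimal AIF and repeat. You may need no solvent change if TFA is essential to your separation.
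4. If you have resolution to spare, use 0.05% difluoroacetic acid (DFA) as the sole acid, with AIF still on. Adducts should become barely detectable. Don't expect that from halving TFA or mixing it with DFA. Look for DFA satellites at n × 96.002/z, and reselect charge states, which move up by roughly one. Peaks will elute sooner and may overlap. Using 0.1% DFA helps separation at the expense of weak species.
5. Rank conditions by how many glycoforms show clean, non-overlapping isotope envelopes above one cutoff, say 10,000, in every run.
6. Make sure AIF doesn't increase sialic acid loss (291.095 Da) relative to runs without it. Similar charge envelopes alone don't prove that.

This advice has a small evidence base, and source activation succeeds on some systems, so try it on and off on yours. Any compositions you assign from intact masses remain tentative.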